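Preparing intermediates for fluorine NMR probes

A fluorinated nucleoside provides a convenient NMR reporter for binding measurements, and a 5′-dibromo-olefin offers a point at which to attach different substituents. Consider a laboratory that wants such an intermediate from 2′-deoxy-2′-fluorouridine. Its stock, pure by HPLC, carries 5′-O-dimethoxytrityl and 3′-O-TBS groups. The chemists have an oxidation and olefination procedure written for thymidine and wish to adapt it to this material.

The essential adaptation is to benzoylate the uracil at N3 before uncovering the 5′-hydroxyl. Without this protection, the corresponding TBDPS ether gives very little olefin and a polar product that resists further reaction, possibly because the base attacks the aldehyde. The TBS ether probably behaves similarly, but this is an inference and calls for a pilot.

The tritylated nucleoside is stirred in pyridine with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) for 3–4 hours at room temperature. After workup, it is detritylated with 3% trichloroacetic acid and triethylsilane (3 equivalents) in dichloromethane. One hour suits TBDPS, but TBS is more acid-sensitive, so the reaction should be followed by TLC and washed promptly with bicarbonate.

Once NMR confirms an intact silyl group and no imide NH, the purified alcohol is oxidized behind a shield with IBX (2.5 equivalents, acetonitrile, 85 °C bath, two hours). The chilled, filtered and dried crude is added to CBr₄ and PPh₃ (2 and 4 equivalents), premixed in dichloromethane at 0 °C, then stirred for two hours at room temperature. With TBDPS, these last two steps yield about half the theoretical amount.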